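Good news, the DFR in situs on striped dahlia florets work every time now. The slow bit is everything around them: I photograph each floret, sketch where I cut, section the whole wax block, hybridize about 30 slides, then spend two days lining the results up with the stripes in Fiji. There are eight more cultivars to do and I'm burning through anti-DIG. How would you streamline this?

I'd make each section carry its own record of the stripes, then hybridize only a few slides. In snapdragon, petal pigment can survive embedding and only wash out during dewaxing and later steps. Dahlia may differ, so check a spare section under brightfield, still in wax. If the stripes are crisp and match your floret photo, photographing sections before dewaxing should replace most of the matching. Since the stripes run lengthwise, most transverse sections through a block repeat the same information.

- Cut a 3 to 5 mm band across each floret where the boundaries are crisp. Trim one margin for orientation, then photograph the band beside a scale. That replaces the sketch.
- Embed bands from three florets together, on edge and in a recorded order, so every slide carries your replicates. Leave out eosin, which could mask pigment.
- Collect only the first few hundred micrometres of complete sections, next to the photographed edge, and keep the remaining block.
- Check the ribbons before dewaxing and choose three antisense slides and one sense slide per cultivar. Photograph their stripes now, and the same fields after development. Add a slide of your proven material to each run.
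- In Fiji, overlay each pair using margins and veins. If a cultivar loses its colour, mark these on both band photo and section, and measure stripe and signal boundaries as fractions of the distance between veins. This largely cancels shrinkage and is easy to put in a macro. Save full BigWarp registration for the figure panels.

That makes about 35 slides for all eight cultivars instead of 240. Before committing, reanalyse three slides from a finished series. If they give the same boundaries as all 30, you can cut back safely. Short flecks or tapering stripes will need extra levels.

For the anti-DIG, keep your working dilution and reduce the volume. About 150 µl under a Parafilm coverslip in a humid box is enough, which at 1:1000 comes to roughly 5 µl of stock for the whole set. Leave the rest of the hybridization protocol alone.

If matching is still awkward in finely striped cultivars, photograph a fresh hand section from the adjoining cut face, which shows pigment and veins in the same plane as your in situ. Fix all eight cultivars while they're flowering, but take just one through the shortened workflow before batching the other seven.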